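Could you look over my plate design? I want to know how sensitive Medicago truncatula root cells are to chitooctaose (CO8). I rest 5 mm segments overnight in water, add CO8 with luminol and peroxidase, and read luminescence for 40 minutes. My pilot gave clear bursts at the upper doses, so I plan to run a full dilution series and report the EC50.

Your design needs to protect CO8 while you record. Medicago roots release chitinases that can destroy about half of it in 10 minutes, leaving weaker elicitors and making the cells seem less sensitive. Rinsing is unreliable because the tissue keeps secreting enzymes.

Pretreat the rested segments for 30 minutes with 1 mM acetazolamide, a chitinase inhibitor. Then replace the liquid with your CO8 detection mix, again containing 1 mM acetazolamide. That second addition maintains protection during exposure, and you should expect a stronger burst.

Run about 0.1 nM to 10 µM CO8 both with and without inhibitor. Confirm that the inhibitor dissolves, and match pH and DMSO, aiming for 0.1% solvent. Subtract each series' own CO8-free blank, fit Hill curves with separate maxima, and report both EC50 values. The protected value should better reflect the cells, although protection is incomplete and the size of any shift is not established.

Because acetazolamide also inhibits carbonic anhydrases, check whether it alters a flg22 response or peroxide luminescence without tissue.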